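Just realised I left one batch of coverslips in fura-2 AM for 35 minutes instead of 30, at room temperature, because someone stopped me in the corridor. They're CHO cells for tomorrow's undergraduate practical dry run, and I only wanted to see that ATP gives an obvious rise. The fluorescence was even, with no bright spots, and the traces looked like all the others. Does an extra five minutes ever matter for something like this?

Not for this, no. Your coverslips are fine. Fura-2 AM is routinely loaded for anywhere from 30 to 60 minutes at room temperature, so 35 is well within the normal range, and the ratio largely cancels small differences in how much dye gets in.

Overloading becomes a concern with much longer incubations, higher concentrations or loading at 37°C. It shows up as bright spots from dye trapped in organelles, or as blunted, sluggish responses because the dye buffers calcium. Your even fluorescence and normal traces show neither. I'd only care about five minutes in a careful quantitative comparison, where you'd want every group loaded alike.

Carry on with the dry run as planned. Just load fresh coverslips on the day, because CHO cells pump the dye out over time, and tell the students that 30 to 40 minutes is fine.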